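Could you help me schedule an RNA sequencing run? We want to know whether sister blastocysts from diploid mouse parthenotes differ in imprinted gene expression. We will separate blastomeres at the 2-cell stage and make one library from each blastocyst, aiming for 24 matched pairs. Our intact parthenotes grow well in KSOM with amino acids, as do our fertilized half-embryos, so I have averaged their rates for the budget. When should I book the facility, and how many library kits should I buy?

Half-embryos from parthenotes can largely fail in KSOM(aa) that sustains intact parthenotes and fertilized halves. Your average could therefore promise far more pairs than you will get, and every lost sister removes a comparison. Settle culture before booking.

1. Buy SAGE 1-Step as your starting medium and another single-step human IVF medium, such as CSC. There is no established winner among these products.
2. Divide shared activation batches between them, aiming for roughly 25 split parthenotes per medium. Include your two familiar groups as controls, although their health cannot validate a medium for split parthenotes.
3. At 72 hours, record q, the proportion of surviving pairs in which both sisters are blastocysts. This direct check matters because the warning rests on one laboratory's homemade medium at atmospheric oxygen.
4. Collect 24/(a × s × q × r) oocytes, using a lower confidence limit for q. Here a is diploid 2-cell yield, s is pair survival at splitting, and r is the fraction of pairs giving two usable libraries.

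Buy reagents for about 48/r libraries, use one medium throughout, and book once the pilot shows how many collections you need.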